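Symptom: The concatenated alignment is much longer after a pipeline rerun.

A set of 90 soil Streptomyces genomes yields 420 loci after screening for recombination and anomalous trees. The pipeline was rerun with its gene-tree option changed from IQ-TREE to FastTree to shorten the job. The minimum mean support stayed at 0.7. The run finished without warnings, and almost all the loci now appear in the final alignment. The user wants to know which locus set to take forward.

Restore IQ-TREE for locus selection, using its fast search: `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Give each locus one core. Take the mean over internal branches, zeros included, divide by 100, and retain loci reaching 0.7. The job will take several times longer than with FastTree.

The extra loci have gained no information. FastTree assigns SH-like supports that average much higher than IQ-TREE's SH-aLRT supports for the same alignments, so the unchanged setting has nearly switched the filter off.

Where FastTree is required, run it in double precision with `-nt -gtr -gamma` and give it its own cutoff. Compare both programs' scores for about 50 representative loci, and raise the FastTree cutoff until its selections best match IQ-TREE's. This remedy is untested, so verify it on additional loci and abandon it if the rankings disagree badly.

A match between the rerun's tree and the all-locus tree offers little reassurance, because their inputs are almost identical. Log the program, model, cutoff and proportion retained for every run.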